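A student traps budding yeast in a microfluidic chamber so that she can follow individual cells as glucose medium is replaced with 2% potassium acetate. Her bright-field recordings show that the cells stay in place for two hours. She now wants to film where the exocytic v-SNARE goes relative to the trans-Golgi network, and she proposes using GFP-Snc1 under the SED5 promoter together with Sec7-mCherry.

**How would her green channel mislead her?**
At low expression, Snc1 turns diffuse in nearly all acetate-starved cells, falsely suggesting that hardly any compartments carry the v-SNARE.

**What should she film instead?**
She should film identically tagged Snc2, which remains bright on a few enlarged trans-Golgi puncta. Because this difference is established only under narrow conditions, she should compare both paralogs in her chamber.

**How should she identify those puncta?**
She should check their overlap with an integral membrane marker, such as Drs2-3xmCherry or tagged Tlg2. Starvation can release peripheral proteins, so Sec7 would need validation.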